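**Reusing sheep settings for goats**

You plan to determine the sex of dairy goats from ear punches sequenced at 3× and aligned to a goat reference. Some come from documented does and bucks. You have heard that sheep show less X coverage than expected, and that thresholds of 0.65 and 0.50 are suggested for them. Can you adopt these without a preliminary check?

No. Those numbers belong to modern sheep aligned to Oar_v4.0 with BWA-MEM at a minimum mapping quality of 20. There, the X-to-autosome ratio is about 0.75 in females and just over 0.4 in males, and the human female threshold of 0.80 can miss normal ewes. A drop is worth anticipating in goats, though their reference may give a different one or none.

**Check.** Using filtered reads with duplicates removed, divide X reads per base by the mean across the 29 goat autosomes. Estimate the SE as the standard deviation of the 29 separate X-to-autosome ratios divided by √29. Plot the herd, and confirm that the documented does and bucks occupy separate clusters, with the does about twice as high.

**Action.** Retain 0.80 and 0.60 if the clusters are close to 1.0 and 0.5. If they are well below, try two thresholds inside the gap, requiring the whole interval of ±1.96 SE to lie above the higher for XX or below the lower for XY. Adopt only a pair that classifies your documented goats correctly.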